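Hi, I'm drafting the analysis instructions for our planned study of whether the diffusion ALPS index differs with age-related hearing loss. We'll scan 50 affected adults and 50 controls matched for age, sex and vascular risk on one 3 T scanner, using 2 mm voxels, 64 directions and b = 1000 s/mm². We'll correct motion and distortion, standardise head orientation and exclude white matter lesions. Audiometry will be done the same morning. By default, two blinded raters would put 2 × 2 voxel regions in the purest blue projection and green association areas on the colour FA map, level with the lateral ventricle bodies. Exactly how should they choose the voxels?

The ALPS index divides left–right diffusivity in the projection and association regions by diffusivity along the other axis perpendicular to each tract. Its perivascular interpretation requires medullary veins running left–right, and fibres that would otherwise allow equal diffusion along both perpendicular axes.

Head tilt, distortion and lesions could disturb this geometry, but the protocol already addresses them. Matching and blinding deal with the main demographic and observer biases.

Choosing the purest colour leaves a different problem. Colour shows only the tensor's principal direction. A voxel dominated by corona radiata can remain pure blue while containing a minority of left–right callosal fibres, and a green voxel can likewise contain fibres heading laterally to cortex. These raise the numerator just as perivascular diffusion would. Since hearing loss may be accompanied by white matter changes outside visible lesions, the contamination need not cancel between groups. Blinded raters could agree perfectly and still select it.

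Placement therefore needs information beyond the tensor. Sixty-four directions at b = 1000 s/mm² can support a crossing-fibre fit, such as ball-and-sticks, although weak secondary populations will be missed.

Raters should use colour FA only to identify the two tracts, within a template-defined slab at the upper ventricular bodies. In each hemisphere, eligible voxels should be free of lesions and ventricular partial volume, have a main fibre direction close to the expected axis, and show no supported secondary fibre. Limits such as 15 degrees and a secondary volume fraction below 0.05 are judgement calls and should be fixed on pilot scans. Raters should then take the eligible pair of 2 × 2 blocks on the same left–right line nearest the template positions, without viewing ALPS values. Where no pair qualifies, the hemisphere should be recorded as missing, with exclusions reported by group.

Colour alone carries a substantial risk of presenting fibre differences as perivascular ones, so the instructions should specify this crossing-screened selection. Because the screen is imperfect, any group effect should be reported as a difference in ALPS, without equating it to glymphatic clearance.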